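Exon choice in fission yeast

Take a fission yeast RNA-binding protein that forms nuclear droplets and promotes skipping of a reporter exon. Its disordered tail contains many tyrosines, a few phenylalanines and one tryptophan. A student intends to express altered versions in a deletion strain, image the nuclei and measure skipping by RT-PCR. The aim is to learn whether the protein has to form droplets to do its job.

Aromatic residues can support splicing separately from droplet formation. In human cells, replacing all the aromatics flanking TDP43's conserved helix severely impairs reporter splicing, at least partly because two tryptophans have such a role. Replacing only its phenylalanines with serine blocks visible condensation and largely preserves splicing. That result comes from TDP43, so for the yeast protein test each aromatic type separately for droplets and splicing, widening substitutions only as needed. The first thing to try is replacing only the abundant tyrosines, measuring endogenous targets alongside the reporter at expression matched to wild type.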